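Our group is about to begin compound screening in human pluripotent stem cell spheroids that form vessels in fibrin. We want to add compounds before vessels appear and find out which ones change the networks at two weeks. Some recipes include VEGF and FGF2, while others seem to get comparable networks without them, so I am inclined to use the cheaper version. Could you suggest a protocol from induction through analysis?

Run the screen both with and without the factors. Comparable untreated networks do not imply comparable drug responses. In at least one line, DAPT produces rounded endothelial cells and no evident vessels in supplemented medium, whereas in basal medium it produces thinner, shorter vessels covering a similar area. Basal medium also misses the sheets induced by 8Br-cAMP with supplements, and supplemented medium understates the vessel loss caused by LDN-193189.

First confirm that your own line forms networks in basal medium. If it does not, try the lowest supplementation that yields networks in place of the basal condition. Then proceed as follows.

1. Induce with 6 µM CHIR99021 on days 0–2 and exchange all the medium afterward. Use 5 µg/ml aprotinin to preserve the fibrin, except on days 2–4.
2. On days 2–12, give each compound in serum-free LaSR alone and in LaSR with 50 ng/ml VEGF plus 20 ng/ml FGF2. Feed every three days, and carry vehicle controls in both.
3. Take images on day 6 and days 12–14. Quantify final vessel area, branch number, branch length and diameter, and record sheets and rounded cells separately so that they are not missed.
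4. Judge each compound against its own medium's vehicle gels, which must contain networks.

This design takes twice the cultures, and whether it outperforms a single titrated growth factor dose has not been established. To find out whether you can economize, test 20 µM DAPT, 100 µM 8Br-cAMP, 250 nM LDN-193189 and several of your compounds in both media, using at least three gels per condition. Any effect that differs between media across two differentiations means keeping both. If there are clear effects and all agree, one medium is a reasonable saving for similar compounds.

Start with both media, and keep them until that comparison supports dropping one.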